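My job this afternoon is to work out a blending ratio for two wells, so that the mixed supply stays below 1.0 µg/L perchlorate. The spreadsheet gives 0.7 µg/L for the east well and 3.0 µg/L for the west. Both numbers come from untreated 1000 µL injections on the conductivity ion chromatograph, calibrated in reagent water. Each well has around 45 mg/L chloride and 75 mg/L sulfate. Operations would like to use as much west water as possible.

Simple mixing allows 13% west water, but I doubt the inputs. At this injection volume, those salts can depress readings near 1 µg/L by a third to a half, and higher ones proportionally less. If east really exceeds 1.0, no blend works. Since laboratories report differing losses, I will spike similar perchlorate-free water near each well's level, calculate recovery as its response over an equal clean standard's, and divide each reading by its own recovery. East recovery below 70% would rule out blending. I will withhold the ratio until mass spectrometry confirms that well.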